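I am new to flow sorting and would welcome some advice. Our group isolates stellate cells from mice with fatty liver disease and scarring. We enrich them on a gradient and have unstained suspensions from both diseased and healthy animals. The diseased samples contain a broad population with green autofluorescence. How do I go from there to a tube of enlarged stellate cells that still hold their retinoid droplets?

Aim for green-bright cells with medium side scatter, and leave the top of the cloud behind. Although high granularity sounds right for droplet-rich cells, that region yields mainly opaque cells with diffuse fluorescence. Rerunning them for purity will not expose this, because they remain green.

1. Sort through a 100 µm nozzle near 25 psi, gating out debris and doublets.
2. Put log green fluorescence (488 nm excitation, roughly 513/26 emission) on one axis and side scatter on the other. Make scatter linear so that its bands spread apart, and use the 561 nm laser if available.
3. Exclude the dim population and anything no greener than healthy liver.
4. Collect trial samples at medium and high scatter. Examine 100–200 cells each under phase contrast and fluorescence, counting as intact only those whose glow is confined to droplets.
5. Cap the gate where opaque cells become the majority.

Even then, about half will be intact, so allow two to three times your required number before handling losses. Use them the same day. This approach has had little testing across models, so trust your own microscope counts.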